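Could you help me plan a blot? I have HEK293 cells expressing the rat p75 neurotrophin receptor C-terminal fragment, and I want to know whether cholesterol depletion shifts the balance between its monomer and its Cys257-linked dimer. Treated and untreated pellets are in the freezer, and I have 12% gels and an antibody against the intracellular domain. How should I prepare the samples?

Most people would first omit reductant to protect the disulfide. However, this fragment can then smear and lose monomer signal, probably through aggregation, which could inflate your dimer-to-monomer ratio. Prepare every sample in SDS buffer with 1% β-mercaptoethanol instead of the usual 5%, and heat them identically. The transmembrane-linked dimer survives enough reductant to clear the smear. Because 1% comes from one laboratory's experience, first run one lysate at 0%, 1% and 5%, separated by empty lanes. Look for clear monomer at 25–30 kDa with dimer retained near 50 kDa.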